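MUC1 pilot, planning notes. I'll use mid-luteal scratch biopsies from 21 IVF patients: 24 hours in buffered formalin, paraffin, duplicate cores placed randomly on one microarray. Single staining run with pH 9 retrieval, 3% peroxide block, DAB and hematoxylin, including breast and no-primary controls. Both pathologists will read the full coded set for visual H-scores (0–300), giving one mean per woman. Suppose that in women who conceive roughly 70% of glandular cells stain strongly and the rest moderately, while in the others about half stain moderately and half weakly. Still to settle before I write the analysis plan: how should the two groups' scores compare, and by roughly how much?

Women who conceive should score about 270 and the others about 150, a difference of roughly 120 points, or 1.8-fold.

The H-score weights the percentages of weak, moderate and strong cells by 1, 2 and 3. That gives (70 × 3) + (30 × 2) = 270 for those who conceive, and (50 × 2) + (50 × 1) = 150 for the rest. Both groups are 100% positive, so the difference lies entirely in intensity.

Could scoring by eye account for this? Two pathologists might differ by roughly 20 to 30 points on a core, but both read every coded sample from one staining run, so a strict or generous reader shifts both groups together. Averaging cores and readers reduces the remaining scatter. Erasing 120 points would require misreading one group by more than a whole intensity grade, which is implausible here.

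For the analysis, I'll treat each woman as one observation (n = 21), plot the individual scores, compare groups by Mann–Whitney test, and report the difference with its confidence interval.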